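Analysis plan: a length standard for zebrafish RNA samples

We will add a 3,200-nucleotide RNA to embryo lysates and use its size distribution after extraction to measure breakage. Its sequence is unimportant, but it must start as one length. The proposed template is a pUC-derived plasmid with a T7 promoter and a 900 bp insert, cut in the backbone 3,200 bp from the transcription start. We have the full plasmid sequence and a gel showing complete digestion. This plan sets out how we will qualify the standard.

The main requirement is that the transcribed region exclude the replication origin. A pUC-type origin can stop roughly half of the T7 polymerases that enter it, producing short RNA that we would misread as extraction damage. Complete digestion and PCR copying both leave the responsible sequence in place.

1. We will measure from the transcription start to the origin's near edge, following the direction of transcription. That distance is our maximum usable length, even if a terminator search finds nothing.

2. If 3,200 bp fits, we will keep the proposed cut. Otherwise, we will clone enough DNA ahead of the origin to cover the shortfall. An edge at 1,300 bp, for example, requires at least 1,900 bp more. Our fallback is to amplify an origin-free region from another source with a promoter-bearing forward primer.

3. We will confirm that the final template ends before the origin and has exactly one T7 promoter.

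4. We will run a small, DNase-treated reaction on a denaturing gel, because the added DNA could have its own stops. Acceptance requires one band at 3,200 nucleotides before any contact with lysate.

5. We will compare any shorter band with the map and divide each band's intensity by its length, since stain follows mass. With S for the short product and F for the full-length product, the termination fraction is p = S/(S + F).

6. If the original template gives a band ending within the origin, we will check that assignment. Inserting DNA before the stop should lengthen that RNA by the same amount, while a more distant cut should leave it unchanged. The exact stop is not established, and its strength may vary with origin, orientation, polymerase and conditions.

7. If redesign proves impossible, we will gel-purify the full-length RNA, allowing for losing about half the molecules before recovery losses.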